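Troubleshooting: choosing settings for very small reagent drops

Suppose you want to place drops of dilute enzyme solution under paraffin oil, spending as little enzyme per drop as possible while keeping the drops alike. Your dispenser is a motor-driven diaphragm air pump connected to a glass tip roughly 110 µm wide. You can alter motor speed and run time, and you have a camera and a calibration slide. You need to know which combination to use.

Run the motor at full drive and make the dose small by making the pulse brief. For watery solutions, expect a minimum of about 25 nL at 10 ms or less. Slowing the motor is the tempting adjustment, but stable ejection then takes longer pulses, and the smallest dependable drop is about twice as large.

1. Switch the pump's power electronically, beginning at maximum pressure and 10 ms.
2. Photograph several drops in oil beside the scale. Convert each diameter with V = πd³/6, so that 363 µm corresponds to 25 nL. The estimate is invalid for broken or misshapen drops.
3. Leave pressure alone and change duration until you have located both ends of the stable range. Too brief a pulse is unstable at every pressure. Longer pulses at full drive may also be unstable, but the evidence is thin, so look at your own drops.
4. Do the same at a lower pressure, and compare the smallest stable volumes and their spread. The figures above are established for one pump design with a 112.5 µm tip, and yours may differ.
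5. Fit volume against duration using only the stable range. Check the selected setting with new drops, and recalibrate whenever the needle, solution or pressure changes.

If drops vary with a standard deviation of about 15% of their volume, that is normal. Reducing pressure will not narrow this spread, although it gives a tighter calibration fit over its own range of pulses.

If your stock is syrupy, do not expect the watery minimum. A thick syrup ejects reproducibly only at maximum pressure, and its smallest drop is about 70 nL.

To save the most enzyme, adopt full drive with the shortest stable pulse, provided your comparison shows it makes the smaller drop. If it does not, use the setting that meets your dose with less scatter.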